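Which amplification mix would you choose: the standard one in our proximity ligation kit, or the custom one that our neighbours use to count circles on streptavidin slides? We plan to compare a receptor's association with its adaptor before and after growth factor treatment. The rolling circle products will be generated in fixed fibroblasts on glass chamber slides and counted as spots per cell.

Whenever long DNA strands are counted as dots, it is worth asking what they grow against. Directly on streptavidin glass, in ordinary buffer, they spread into dim, broken shapes, probably through contact with the coating, and get miscounted. Including 15% PEG 4000 corrects this, and may be what your neighbours do.

Although you also have glass, your products form within fixed cells. Standard mixes routinely give discrete, countable spots there, and the limited evidence on PEG suggests no benefit in that setting. Use the kit's mix for its recommended time, include the usual controls lacking each primary antibody, and count treated and untreated cells with identical settings.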